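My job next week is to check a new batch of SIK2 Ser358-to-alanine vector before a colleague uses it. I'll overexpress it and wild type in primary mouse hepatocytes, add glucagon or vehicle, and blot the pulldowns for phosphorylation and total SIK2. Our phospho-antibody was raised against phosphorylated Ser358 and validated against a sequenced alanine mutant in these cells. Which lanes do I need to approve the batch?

I'll run just wild type and the single mutant, each with and without glucagon, and expect the mutant's phospho-band to vanish. Combined mutations become necessary when an Akt-substrate or PKA-substrate antibody detects several sites on overexpressed SIK2, so that the others keep the band alive. Our antibody is validated for Ser358 alone, and phosphate elsewhere won't sustain its signal. If wild type responds to glucagon and the mutant lanes are blank despite comparable total SIK2, I'll approve the batch.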